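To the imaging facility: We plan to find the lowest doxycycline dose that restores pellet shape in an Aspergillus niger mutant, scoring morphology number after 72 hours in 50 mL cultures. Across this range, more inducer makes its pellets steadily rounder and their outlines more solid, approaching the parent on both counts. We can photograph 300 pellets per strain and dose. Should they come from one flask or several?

Your replication depends on whether the score can register the effect, and this one folds two properties into one number. Such scores can stay still when their ingredients pull against each other, however much you sample. Morphology number is roughly (solidity/aspect ratio)^1.5, so it misses rescue when pellets become rounder while patches of recovering hyphae roughen their edges.

That requires solidity to fall along with aspect ratio. In your strain solidity rises as aspect ratio falls, and both changes lift the score towards the parent's. It is a sound summary for your question about shape.

Go ahead with it, and spread the pellets over several flasks, say 75 from each of four. Grow the parent at matching doses, and estimate intervals for the gaps using flasks as replicates.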